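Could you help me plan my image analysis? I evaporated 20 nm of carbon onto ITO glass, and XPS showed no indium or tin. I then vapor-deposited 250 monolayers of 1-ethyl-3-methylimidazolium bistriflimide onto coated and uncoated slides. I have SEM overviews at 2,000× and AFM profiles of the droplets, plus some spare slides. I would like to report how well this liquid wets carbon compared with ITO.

The usual approach is to fit the profiles and label every angle from the coated slide "carbon". But your XPS predates the liquid, which can lift or displace evaporated carbon. Expect a coating like yours to open by about 200 monolayers, so some of your droplets may sit on ITO. That would probably understate carbon's wettability, by an unknown amount.

Before fitting anything, image between the droplets at 20,000–100,000×. Look for ITO grains, pulled-back carbon, and tiny droplets among large ones, using undosed slides for comparison. Run the AFM across suspect patches, where a step near 20 nm supports a breach. Renewed indium in XPS would support it too, although liquid can hide that signal.

Next, dose your spares at 25, 50, 100, 150, and 200 monolayers, alongside separate bare slides, and inspect them likewise. The expected limit rests mainly on qualitative SEM, so let your images set it. Compare the surfaces at one dose the carbon survives, away from coating edges. If your present sample is damaged, report its values as apparent angles on an altered surface.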